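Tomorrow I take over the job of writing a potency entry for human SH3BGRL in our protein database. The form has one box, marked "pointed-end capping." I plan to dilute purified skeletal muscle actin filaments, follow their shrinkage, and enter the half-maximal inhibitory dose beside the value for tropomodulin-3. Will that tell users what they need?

Some users will want to stop growth, so I need to think about that too. One number serves for tropomodulin-3 on this actin, but SH3BGRL inhibits growth at concentrations a hundredfold or more below those that slow shrinkage. I can't say why, but my entry would badly undersell it.

I'll therefore add pyrene-labeled monomers to seeds with blocked barbed ends, across SH3BGRL doses starting in the low nanomolar range. Initial fluorescence slopes, relative to a sample without SH3BGRL, will give the growth midpoint. I'll split the box and label both values by assay.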